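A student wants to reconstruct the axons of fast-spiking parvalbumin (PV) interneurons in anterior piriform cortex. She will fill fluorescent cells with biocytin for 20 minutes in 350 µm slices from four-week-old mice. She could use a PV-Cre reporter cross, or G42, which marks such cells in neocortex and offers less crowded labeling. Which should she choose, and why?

The second option assumes that a reporter keeps its meaning in new surroundings. Yet unrelated cells can share a marker, and which of them dominates depends on context. In certain mutant zebrafish, a pacemaker reporter lights up cells from the heart's covering, suggesting pacemaker tissue where there is none. Here, G42 would furnish drawings of other neurons under the heading of fast-spiking cells.

She should choose PV-Cre, which is about 95% PV-positive in piriform. The uncrowded G42 cells there are not a thinned sample of the usual type. They lie mostly in deep layer 3 or the endopiriform area, have high resistance, and adapt, peaking near 70 Hz. She should confirm fast spiking while filling each PV-Cre cell, and stain sections for PV before tracing.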